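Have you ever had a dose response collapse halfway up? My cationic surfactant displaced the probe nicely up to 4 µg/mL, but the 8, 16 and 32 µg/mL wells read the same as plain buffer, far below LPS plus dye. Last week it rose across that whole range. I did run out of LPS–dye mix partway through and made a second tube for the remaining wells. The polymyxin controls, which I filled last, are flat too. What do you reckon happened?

My bet is that the second tube had no dye in it. LPS plus dye gives some fluorescence even with no displacement, so readings at buffer level mean the fluorophore is essentially missing. The polymyxin wells failing too points to the mix rather than your surfactant. Less likely, the dye was badly overdiluted or the later wells never received their mix.

1. Check whether the dead wells begin exactly where you changed tubes, and whether their volumes look right. Low volumes suggest a missed addition.
2. Read any leftover second mix beside buffer and, if you have some, the first mix. A buffer-level reading confirms the tube was at fault.
3. If none remains, add dye at the usual final concentration to a dead polymyxin well. A strong signal supports missing dye. If it stays dark, check that the reader's selected wells and settings cover that part of the plate.

Rerun the whole curve, since even the good wells lack a working positive control for normalization. Make one batch with about 20% extra, and read a test well with and without polymyxin before filling the plate. If that fails too, prepare a new dilution from the dye stock. Today's collapse is no reason to doubt last week's result.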